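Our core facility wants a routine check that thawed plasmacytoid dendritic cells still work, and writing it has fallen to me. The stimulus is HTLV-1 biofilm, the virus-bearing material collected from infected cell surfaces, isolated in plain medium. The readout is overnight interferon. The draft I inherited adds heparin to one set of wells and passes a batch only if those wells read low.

Interferon triggered by matrix-bound virus need not fall with a competitor of free virions. Isolated biofilm still holds its virions in matrix, and heparin added after isolation may bridge that material to the responding cells. I therefore expect higher readings, and this rule could reject healthy batches.

I will drop the rule and evaluate the envelope's receptor-binding domain as the inhibition control. Since the evidence is sparse and bridging is only inferred, I will also titrate heparin within each donor against both biofilm and a soluble TLR7 agonist. A rise with biofilm alone would fit adhesion.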